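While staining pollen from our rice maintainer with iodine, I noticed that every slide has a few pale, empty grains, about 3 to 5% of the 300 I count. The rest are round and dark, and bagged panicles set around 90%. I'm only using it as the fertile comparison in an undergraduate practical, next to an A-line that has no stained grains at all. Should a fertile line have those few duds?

Yes, 3 to 5% empty grains is normal for fertile rice. A few grains abort during development even in healthy plants, and 95 to 97% staining with about 90% seed set under bags makes your maintainer an excellent fertile control.

For the practical, a few things help students get the same clear contrast:

- Collect spikelets just before they open, because young pollen has not filled with starch and opened florets have already shed. You can collect ahead into 70% ethanol.
- Have students crush the anthers well in 1% iodine potassium iodide and count 200 to 300 grains across several fields, since empty grains can drift towards the coverslip edge.
- Tell them to expect a few pale grains, and that iodine shows starch rather than proving viability. A bagged panicle from each line makes the link to seed set nicely.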